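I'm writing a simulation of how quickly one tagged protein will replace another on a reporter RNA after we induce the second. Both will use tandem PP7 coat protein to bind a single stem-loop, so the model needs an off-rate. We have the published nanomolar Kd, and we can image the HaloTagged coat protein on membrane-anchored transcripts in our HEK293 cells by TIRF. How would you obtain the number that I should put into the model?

The usual shortcut multiplies Kd by an assumed on-rate, but affinity alone does not fix the speed of exchange, and your predicted replacement could be far too slow. In U-2 OS cells, this protein stays on one anchored loop for about 3.6 s, equivalent to an off-rate near 0.3 per second. Why it leaves so fast is unknown, and your cells and fusions need their own values.

Label with about 1 nM JFX-646 ligand and pilot 100 ms exposures, shortening the interval unless typical visits cover several frames. Split traces into on and off states. If the on-times are roughly exponential, calculate k_off = 1/(mean on-time). Do not apply an 8 s recruitment filter, which at a 3.6 s mean retains only about 11% of visits and inflates the lifetime.

Check that the RNA outlasts each disappearance, repeat across an eightfold power range, and try a loop with about tenfold weaker affinity. If brighter light shortens dwell, turn it down and treat your off-rate as an upper bound. If dwell is steady and the weaker loop shortens it, enter the measured rate as your approximate k_off.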